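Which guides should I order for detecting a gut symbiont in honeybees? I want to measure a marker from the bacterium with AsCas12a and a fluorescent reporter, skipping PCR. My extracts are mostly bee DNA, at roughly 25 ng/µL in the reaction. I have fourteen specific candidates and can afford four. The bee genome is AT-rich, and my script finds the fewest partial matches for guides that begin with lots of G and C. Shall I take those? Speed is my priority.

Unrelated DNA slows different Cas12a guides by severalfold different amounts, even when it offers them equally many decoys. A decoy is a PAM beside a match to the seed, and the delay depends on both how many there are and how long each holds the enzyme. Your script captures only the number. GC-rich partial hybrids probably last longer, although that mechanism is unproven, so your favorites could be the more inhibited guides.

I would choose this way.

1. Write down the seed of each candidate, meaning the first eight spacer bases next to the PAM, on the guide strand. Calculate its purine, GC and uracil fractions. Whole-spacer GC content hides these.
2. Put seeds with about five or more purines at the top, and among those prefer low GC. They tend to be slowed least.
3. Move pyrimidine-rich seeds to the bottom, especially uracil-rich ones, which tend to be slowed most. Low GC should come mainly from adenine.
4. Now consult your counts as an extra consideration, watching particularly for matches in abundant repeats. Order the best four.
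5. Run each in triplicate with and without symbiont-free bee DNA at your working concentration, keeping the target amount fixed. Include no-target controls for both conditions.
6. Subtract those controls and find the time to half of the plateau fluorescence. Calculate r = (half-time with background) / (half-time without background).

A ratio near one means a robust guide. Since you want speed, however, keep the guide with the shortest half-time in bee DNA. The leader in clean buffer can be overtaken.

Do run the check. These preferences rest on a small set of guides, with nanomolar target in synthetic random DNA, and even purine-rich seeds sometimes disappoint. They have not been established for AT-rich genomes or much scarcer targets, so use a target level like that in your bees.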